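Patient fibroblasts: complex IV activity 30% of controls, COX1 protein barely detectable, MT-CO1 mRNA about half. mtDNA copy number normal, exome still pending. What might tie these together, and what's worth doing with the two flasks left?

My best bet is a nuclear defect in COX1 expression or early complex IV assembly. LRPPRC would link low mRNA with low protein, while TACO1 would impair translation. SURF1, COX14, COA3, COX10 and COX15 also fit, as unassembled COX1 is rapidly degraded. Halving the mRNA is unlikely to explain the protein loss alone. An MT-CO1 variant remains possible despite normal copy number, so request full mtDNA sequencing with heteroplasmy levels.

Protect the line first. Expand one flask in high-glucose medium with 1 mM pyruvate and 50 µg/ml uridine, test for mycoplasma and freeze several vials.

Split the other for a 35S-methionine pulse-chase alongside passage-matched controls, saving pellets for RNA, DNA and protein. Label for an hour with anisomycin, which is reversible, and chase overnight. Low COX1 synthesis suggests an mRNA or translation defect, although COX14 and COA3 defects also reduce it. Normal synthesis followed by rapid loss favours assembly or haem insertion.

Without isotopes, measure other mitochondrial mRNAs and blot for LRPPRC and SURF1. Several low mRNAs with preserved rRNAs would favour LRPPRC. Keep COX1 samples unboiled, since it aggregates, and save the frozen cells for rescue with wild-type cDNA once you have a candidate.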